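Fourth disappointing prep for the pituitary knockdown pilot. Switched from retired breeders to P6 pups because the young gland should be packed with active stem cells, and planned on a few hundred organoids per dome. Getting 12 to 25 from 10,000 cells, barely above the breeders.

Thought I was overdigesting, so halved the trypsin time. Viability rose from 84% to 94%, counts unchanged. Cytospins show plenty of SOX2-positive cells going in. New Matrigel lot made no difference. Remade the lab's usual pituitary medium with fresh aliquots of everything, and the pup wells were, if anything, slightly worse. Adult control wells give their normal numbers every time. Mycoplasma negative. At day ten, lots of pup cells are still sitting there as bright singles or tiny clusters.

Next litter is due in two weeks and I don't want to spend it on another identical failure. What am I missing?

My best bet is that your usual medium is holding the P6 cells back. The factor-rich adult recipe can suppress neonatal organoid formation to near adult numbers, possibly because pup stem cells already make more of their own FGF10, IGF-1 and Noggin. Live SOX2-positive cells sitting there while adults grow normally fits this. So does fresh medium being slightly worse, though that is weak evidence.

Make a reduced medium from your supplemented base with just R-spondin 1, EGF, the p38 inhibitor SB202190 and cholera toxin at your usual doses. Pup cells need all four. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, Noggin, A83-01 and nicotinamide. This can raise pup yield many times over with little change in adults, but it isn't widely validated, so see what you get before sizing the knockdown.

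Split the next litter and your adult control between usual and reduced medium, with three domes per condition at 10,000 cells. Less likely, pups need more WNT or tolerate being single cells poorly, so add reduced medium arms with WNT3A (about 100 ng/ml) or 3 µM CHIR99021, and at triple density or seeded as small clumps. Keep the shorter digest and give everything 10 µM Y-27632 for the first three days. If cells are short, use half-size domes and prioritise usual versus reduced medium.

You may get a lead before then. If you still have the stalled domes, switch some to reduced medium now and photograph the same fields for a week. Growth would be a strong pointer, although failure after such a long stall tells you little. Check one with calcein and propidium iodide too, since bright cells aren't necessarily alive.

In the new prep, give spare domes a two-hour EdU pulse on day three and co-stain for SOX2. Plenty of SOX2-positive cells without EdU suggests arrest, whereas their disappearance suggests death or differentiation, with the lingering singles being ordinary endocrine cells. Count organoids at day ten using a fixed size cutoff, and confirm they are SOX2-positive and hormone-negative.

If yield stays low, omit each factor from the usual medium in turn, looking for gains as well as losses. If nothing helps, try adherent colonies in 5% serum, 20 ng/ml FGF2 and 50 ng/ml cholera toxin. Plate a well from the same prep, because good growth there would implicate the organoid conditions without costing another litter.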